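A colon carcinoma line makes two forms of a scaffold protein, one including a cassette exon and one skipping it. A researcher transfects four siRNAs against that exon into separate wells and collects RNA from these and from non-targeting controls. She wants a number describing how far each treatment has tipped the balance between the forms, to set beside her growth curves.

Let control cells contain a copies of the included form and b of the skipped form. Treatment leaves aT and bS. Because each PCR cycle roughly doubles the product, each multiplier equals 2^(−ΔΔCt) from its own isoform's assay, normalized to a reference gene and the control. The balance therefore changes by

(aT/bS)/(a/b) = T/S.

It is tempting to set S = 1, since the skipped form lacks the binding site. Yet unmatched isoforms often rise or fall reproducibly, generally less than the target, in a direction that depends on the siRNA. For a hypothetical T of 0.2, T/S is 0.14 if S = 1.4 but 0.29 if S = 0.7. Identical knockdowns can thus conceal a twofold difference in balance.

No established range predicts S, so she must measure both forms for every siRNA. She should use three independent transfections and accept shifts that recur beyond the variation between controls. Selective knockdown requires both T and T/S to lie clearly below one. She can then compare growth with T, S and T/S.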